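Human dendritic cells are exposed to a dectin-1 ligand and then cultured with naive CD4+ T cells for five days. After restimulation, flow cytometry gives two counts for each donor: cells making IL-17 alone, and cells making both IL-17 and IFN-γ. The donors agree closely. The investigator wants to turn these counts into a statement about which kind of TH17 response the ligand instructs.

Let S be the IL-17-only count and D the double-positive count. The co-producer fraction is F = D/(S + D).

Dectin-1 triggers IFN-β within hours. IFN-β induces integrin β8, whose protein takes roughly 8 to 16 hours to build up. Only then can αvβ8 and MMP14 release active TGF-β, which restrains IFN-γ. T cells added earlier begin differentiating without that restraint, and five days together do not undo it. Thus F depends on priming time, enough to swing from about three quarters to about a fifth. Donors share the schedule, so their agreement cannot expose this.

Three tests follow, all within the same donors:

1. Priming for 48 h should give a lower F than priming for 3 h.
2. Active TGF-β1 (20 ng/ml) should lower F in 3 h cultures.
3. Antibody against TGF-β receptor II (5 µg/ml) should raise F in 48 h cultures.

Report F with total IL-17+ frequency and priming time. This mechanism rests on limited work with monocyte-derived cells, so use reporter cells to confirm when active TGF-β appears in yours.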